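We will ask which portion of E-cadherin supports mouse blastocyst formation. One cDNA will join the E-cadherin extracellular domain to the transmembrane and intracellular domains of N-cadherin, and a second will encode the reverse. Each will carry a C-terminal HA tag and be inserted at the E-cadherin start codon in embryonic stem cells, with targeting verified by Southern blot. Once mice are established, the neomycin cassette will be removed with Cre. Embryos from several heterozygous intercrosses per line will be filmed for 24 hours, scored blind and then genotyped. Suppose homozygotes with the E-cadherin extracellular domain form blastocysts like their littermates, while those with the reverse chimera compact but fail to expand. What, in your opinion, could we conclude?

The main alternative to a domain effect is that the reverse chimera supplies too little protein. However, both cDNAs occupy the same position, use the same regulatory sequences, carry the same tag and have lost the neomycin cassette, so the usual causes of unequal expression are removed. Any general shortfall from using a cDNA applies to the successful allele too. Folding or trafficking could still differ, but the deficit would probably need to be large, since one E-cadherin allele normally suffices for blastocyst formation. These are closely related cadherins with a shared modular structure, so a severe defect is unlikely. HA staining at cell contacts in the two lines would readily confirm comparable delivery.

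Maternal E-cadherin also deserves thought, because the heterozygous mothers load it into every egg. It is enough to support compaction even in embryos with no zygotic E-cadherin, so compaction in your reverse-chimera homozygotes does not show that their chimera is adhesive. It cannot explain the successful line, though: the same maternal supply does not let null embryos form a normal expanded blastocyst, and both of your lines receive it.

I would conclude that the extracellular domain carries the E-cadherin-specific function needed to form a working trophectoderm and an expanded blastocyst. The N-cadherin transmembrane and intracellular domains can substitute at this stage, whereas the corresponding E-cadherin domains cannot compensate for an N-cadherin extracellular domain. This does not make the cytoplasmic tail dispensable, since both tails bind catenins. It also leaves open whether the extracellular domain acts through its adhesive properties or through another partner, such as a growth factor receptor, and whether the substitution would support later development.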